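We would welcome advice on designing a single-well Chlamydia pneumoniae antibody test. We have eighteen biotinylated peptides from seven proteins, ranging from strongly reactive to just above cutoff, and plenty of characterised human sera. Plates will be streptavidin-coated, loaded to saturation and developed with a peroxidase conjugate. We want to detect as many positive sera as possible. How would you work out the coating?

You have many candidates for a space that cannot grow. Under that constraint, something added for its own benefit can reduce what the others deliver. Pharmacologists meet this with OCT1, a membrane drug carrier: a second compound that ought to speed the first one's exit from cells can delay it, possibly by taking up the carrier's inward-facing site.

In your well, every peptide occupies streptavidin that another could have used. Choosing by adding up the sera each detects would probably overestimate coverage, and the borderline responses would be the first to go.

A mixture's signal is typically lower than that of the serum's best peptide alone. This happens even when antigen outnumbers antibody, probably because scattered copies leave antibodies attached by one arm and easily washed away. Strong peptides usually keep most of their sensitivity, while moderate ones can lose a great deal.

Rank yours by strength and frequency of recognition, discounting signals near the cutoff. Pool only the strong ones at first, in equal shares and preferably from several proteins. Results with small pools differ between labs, and even a pair can disappoint, so run every pool against its members in separate wells, using the same sera and conjugate. Establish a cutoff for each pool from negatives, and enlarge it only when positives gained exceed positives lost at the same specificity.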